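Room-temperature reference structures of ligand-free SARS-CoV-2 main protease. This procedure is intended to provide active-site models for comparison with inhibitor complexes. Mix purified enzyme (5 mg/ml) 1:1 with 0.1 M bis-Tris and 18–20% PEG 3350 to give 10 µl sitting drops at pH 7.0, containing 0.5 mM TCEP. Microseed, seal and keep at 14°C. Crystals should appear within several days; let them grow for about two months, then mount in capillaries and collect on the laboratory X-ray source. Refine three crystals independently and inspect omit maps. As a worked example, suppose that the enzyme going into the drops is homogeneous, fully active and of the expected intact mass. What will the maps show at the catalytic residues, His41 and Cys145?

The maps will probably show an oxidized Cys145, with extra density attached to its sulfur, beside an intact His41. The modification may be partial and may vary among crystals, with sulfenic, peroxysulfenic or sulfinic forms all possible. These should not be assumed to be models of the reduced enzyme.

The starting activity and mass describe the protein only on the day the drops are set. Cys145 is an exposed nucleophile, and at pH 7.0, with His41 alongside, some is present as readily oxidized thiolate. No ligand shields it. A 10 µl drop at 0.5 mM holds just 5 nmol of TCEP, whereas even half a millilitre of enclosed air holds roughly 4 µmol of oxygen, nearly a thousand times more. Sealing therefore does not exclude oxidant, and PEG can contribute peroxides. TCEP oxidizes gradually and cannot be relied on for two months, even at 14°C. Agreement among three crystals would not establish the native state, because all share the same history.

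For a reduced reference, harvest as soon as crystals are large enough, preferably within one or two weeks, using fresh PEG and replenished reductant, or grow them anaerobically. Growth nearer pH 6 also lowers the thiolate fraction. Inspect omit density around the sulfur before accepting a model, and build any added oxygen explicitly, since it occupies space that inhibitors use and can shift nearby waters.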